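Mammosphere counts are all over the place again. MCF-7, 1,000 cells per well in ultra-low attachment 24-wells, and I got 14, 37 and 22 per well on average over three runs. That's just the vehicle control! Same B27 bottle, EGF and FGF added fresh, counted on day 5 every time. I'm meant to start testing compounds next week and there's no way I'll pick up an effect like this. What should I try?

My first suspect is the cell suspension you plate. MCF-7 cells clump readily, and small differences in doublets or counting shift a whole run. Check your existing data: tight wells within each run implicate preparation or the starting culture, while scattered wells suggest aggregation or scoring.

- Standardise the suspension. Pass it gently through a 25G needle and a 40 µm strainer, confirm over 95% singlets, and count at least 200 live cells. Dispense from one frequently mixed stock and check wells immediately.

- Match the starting flasks. Harvest at 70–80% confluence, the same time after splitting, within a narrow passage range.

- Limit aggregation. Add 0.5–1% methylcellulose, fill spare outer wells with PBS, and leave plates untouched until day 5.

- Score consistently. Photograph whole wells and use a fixed cutoff, such as 50 µm. If many spheres are borderline, count on day 7.

This week, plate three independent suspensions from one flask, with and without methylcellulose. Disagreement between suspensions points to preparation, and agreement points to the flasks or scoring.

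You can probably still start next week, because a shifting baseline needn't hide an effect. Put four to six vehicle wells and a positive control, such as salinomycin, on every plate, and compare treated-to-vehicle ratios across at least three runs. If wells remain noisy, sort single cells into 96-well plates to eliminate aggregation.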